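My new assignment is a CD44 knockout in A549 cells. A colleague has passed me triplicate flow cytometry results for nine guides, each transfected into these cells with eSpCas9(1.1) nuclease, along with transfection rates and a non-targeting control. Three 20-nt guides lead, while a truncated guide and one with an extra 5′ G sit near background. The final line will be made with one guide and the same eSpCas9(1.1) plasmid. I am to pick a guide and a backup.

Before crossing off the poor cutters, I should ask whether this ranking describes the editor I will use. It can mislead when guides are tested with a high-specificity nuclease and then used in pairs with its D10A nickase. Those pairs need only HNH cutting, and a strong partner may help a weak one, so even a feeble extended or truncated guide can prove useful. For such a project, I would keep the weak guides and screen pairs with the nickase itself.

Here, though, the line will be made with a single guide and the very nuclease that was tested, in the same cells. The screen measured exactly the activity I need. The two guides near background can go, because they cut poorly with my actual editor.

I'll subtract the non-targeting background from each CD44-negative fraction, divide by the transfected fraction, and rank the replicate means. Where the three leaders fall within replicate variation, predicted off-targets will settle the order. Then I'll take the top two, confirm their indels by amplicon sequencing, and start isolating clones.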